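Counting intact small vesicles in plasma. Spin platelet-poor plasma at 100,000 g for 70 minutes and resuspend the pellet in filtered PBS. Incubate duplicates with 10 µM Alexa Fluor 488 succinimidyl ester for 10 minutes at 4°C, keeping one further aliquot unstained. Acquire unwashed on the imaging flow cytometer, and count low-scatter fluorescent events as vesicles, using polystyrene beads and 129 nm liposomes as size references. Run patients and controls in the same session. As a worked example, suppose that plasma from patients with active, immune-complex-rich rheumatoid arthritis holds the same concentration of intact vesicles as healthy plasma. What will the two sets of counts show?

Your count depends on what makes a particle fluorescent. Alexa Fluor 488 succinimidyl ester is already fluorescent and reacts with accessible amines on any protein. It needs neither an enclosed lumen nor esterase activity, so it labels a protein aggregate as readily as a vesicle surface. Ten minutes in the cold limits labelling, but doesn't make it selective.

That matters because 100,000 g also pellets large immune complexes, and pelleting can create further aggregates. Complexes tens to hundreds of nanometres across can scatter like small vesicles, and they offer plenty of lysines. To distort your comparison, they need only be a modest fraction of the detected vesicles. As a rough estimate, one microgram per millilitre of 100 nm protein particles is around a billion particles per millilitre, which can rival the detectable vesicle count. Immune-complex-rich plasma could readily supply that, and the excess falls in your patient group. Your unstained aliquot only measures autofluorescence, while the beads and liposomes cannot establish whether an event has a membrane.

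Unwashed free dye will also raise the background and may hide dim vesicles. It should affect both groups similarly, so it is a lesser concern and is unlikely to create a group difference.

You should expect higher counts in the patients despite equal concentrations of intact vesicles, with the size of the excess depending on their immune complex load. To fix this, run paired aliquots with and without about 0.1% Triton X-100, which lyses most vesicles while largely sparing immune complexes, and count the detergent-sensitive fraction. Add a dye-only blank, and confirm with an esterase-activated dye such as calcein AM or CFDA-SE plus tetraspanin staining, blocking against rheumatoid factor binding to the antibodies. The patient excess should persist after detergent, while the true vesicle counts come out about equal.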